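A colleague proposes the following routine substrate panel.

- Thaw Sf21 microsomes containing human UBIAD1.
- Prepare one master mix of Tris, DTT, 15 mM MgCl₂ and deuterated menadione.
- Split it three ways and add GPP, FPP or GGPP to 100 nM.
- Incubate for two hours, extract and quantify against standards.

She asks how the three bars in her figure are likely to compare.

Expect this mix to shorten the GGPP bar and lengthen the other two. Magnesium inhibits MK-4 production in this system while promoting the GPP and FPP reactions, so one mix cannot establish a general preference. Other labs' results are mixed, with purified enzyme made in yeast responding positively to magnesium at 10 µM GGPP and preferring less alkaline buffer. Check this batch directly, including pH 7.0 versus 8.5. Take MgCl₂ out of the master mix, make zero the GGPP default, and add it back to each donor separately at 0.1, 1, 10 and 30 mM.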